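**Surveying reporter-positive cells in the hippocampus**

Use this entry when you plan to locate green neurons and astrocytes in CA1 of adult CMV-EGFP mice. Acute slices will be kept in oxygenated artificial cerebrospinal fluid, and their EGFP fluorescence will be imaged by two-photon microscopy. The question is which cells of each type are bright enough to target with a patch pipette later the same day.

Astrocytes in these mice are easy to undercount when fixed forebrain sections are stained with anti-EGFP. Routine staining shows them weakly, and such sections should be heated before the primary antibody. Here the slices are alive and the light comes from EGFP itself. No antibody has to reach or bind anything, so ordinary live imaging is correct.

1. Let the slices recover and keep them perfused as usual. Do not apply heat retrieval, which would kill the cells you intend to record.
2. Set laser power and detector gain on reporter tissue, using as little light as practical to limit damage.
3. Image a transgene-negative slice with the same settings and at a similar depth, because tissue has some fluorescence of its own.
4. Identify neurons and astrocytes by your usual criteria, since green fluorescence alone does not give the cell type.
5. Record the positions of healthy cells that stand clearly above background. These are the ones visible enough to target, so proceed to patch them.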